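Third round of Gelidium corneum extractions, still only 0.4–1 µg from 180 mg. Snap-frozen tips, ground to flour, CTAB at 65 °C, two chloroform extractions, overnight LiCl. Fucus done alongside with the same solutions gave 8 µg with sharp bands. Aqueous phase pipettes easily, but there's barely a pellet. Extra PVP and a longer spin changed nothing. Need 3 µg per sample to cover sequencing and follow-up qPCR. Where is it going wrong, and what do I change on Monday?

My best bet is the method itself. CTAB/LiCl suits phenolic-rich browns like Fucus, but agar-producing reds often give several times more RNA with guanidine lysis and a silica column, probably because RNases are stopped quickly and nothing is lost in precipitation.

On Monday, use a standard plant RNA kit, or vortex your frozen powder for a minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Spin at 15,000 g for five minutes at room temperature, mix the supernatant with one volume of absolute ethanol and load a column. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol. Spin dry, elute in 20 µL of water and treat with DNase.

Species vary, so run triplicates beside CTAB from one powder. If yields stay low, check whether:

1. RNA stays in the LiCl supernatant. Give half an aqueous phase 0.1 volume of 3 M sodium acetate (pH 5.2), one volume of isopropanol and 20 µg glycogen instead. Leave an hour at −20 °C, spin for 30 minutes and column-clean. If that pellet is gelatinous, bind the aqueous phase directly with ethanol.
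2. RNA is trapped in swollen debris. Re-extract it, and if that recovers much, use 15 to 20 volumes of unheated buffer with bead beating.
3. The tissue contains little RNA. Pool four to eight preps onto one column.

Compare yields by Qubit, since polysaccharide carryover makes absorbance unreliable, and check integrity before scaling up.

Ask your provider about input too. Many accept 200 to 500 ng, so 1.5 µg could cover both jobs.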